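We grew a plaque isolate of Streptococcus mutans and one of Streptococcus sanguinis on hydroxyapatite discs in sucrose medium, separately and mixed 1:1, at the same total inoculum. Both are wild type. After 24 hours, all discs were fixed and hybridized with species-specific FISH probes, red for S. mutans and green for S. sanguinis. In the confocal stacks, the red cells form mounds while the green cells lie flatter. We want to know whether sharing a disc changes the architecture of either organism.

A two-color image records how cells grew with whatever they were carrying at the time. When color comes from a fluorescent protein, that includes a reporter, its vector and usually a resistance marker. The structure in each channel then reflects the isolate, its partner and any effect of the construct on that isolate.

With one construct per isolate, the first and last of these cannot be separated. Limited, qualitative evidence indicates that an mCherry construct can clump one S. mutans isolate while sparing another, and bulk biomass cannot rule this out. It follows that untested reporters call for building each isolate in both colors, imaging each version beside its parent, and mixing only unaltered strains.

Here, however, the cells were wild type and received their colors after fixation. No label was present while the mounds formed, so the construct effect drops out. There are no extra strains to build, and the ordinary comparison is the right one.

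1. Use discs from at least three independent experiments, with stacks from five or more sites per disc, chosen without regard to appearance.

2. Confirm on the single-species discs that each probe lights up its target and gives negligible signal in the other species.

3. Segment each channel consistently across single and mixed samples.

4. Measure each organism's height and its volume per area, which is the number of occupied voxels times the voxel volume, divided by the field area.

5. Measure overlap in the mixtures, and inspect side views, because a projection can merge cells that lie at different heights.

6. Average the sites within each experiment, then compare each organism in the mixture with itself grown alone, remembering that it started with half as many cells in the mixture.

A consistent difference beyond that expected from the smaller starting share can be read as an effect of growing together.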